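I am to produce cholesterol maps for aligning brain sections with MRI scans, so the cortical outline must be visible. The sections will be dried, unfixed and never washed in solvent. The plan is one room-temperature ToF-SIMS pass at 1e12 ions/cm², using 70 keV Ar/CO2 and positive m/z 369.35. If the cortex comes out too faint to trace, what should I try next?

Lipid extraction during preparation would be the obvious suspect, but no solvent will touch these sections. My instinct would then be to soften an already soft method, which assumes that breakage limits the signal. Yet a molecule must also be dislodged and charged before it can be counted, and reducing the force can cost more there than it saves.

Enlarging these clusters would push them towards roughly 0.2 eV/u, below which yields fall, and I could lose the outline altogether. Even tuned Ar/CO2 trails C60 on films in positive mode. In dried brain, too, the more destructive 40 keV C60 gives more m/z 369, probably through greater sputtering.

Still, labs disagree on whether C60 shows grey matter, and cortex is what I need. My next attempt will therefore use water clusters, about 20,000 molecules each at 70 keV. Their lead over C60 on films may not carry into tissue, so I will test both on a spare section at matched dose, averaging five areas each in cortex and corpus callosum.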